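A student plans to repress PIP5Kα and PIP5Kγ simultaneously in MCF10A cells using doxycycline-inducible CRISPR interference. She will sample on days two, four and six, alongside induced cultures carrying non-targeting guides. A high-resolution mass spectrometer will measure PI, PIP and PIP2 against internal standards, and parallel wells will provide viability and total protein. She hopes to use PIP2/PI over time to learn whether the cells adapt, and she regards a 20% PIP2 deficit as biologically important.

Question 1. Would a return of PIP2/PI to the control level demonstrate adaptation?

It would not do so alone. Knocking down both isoforms in these cells lowers measured PI per sample, possibly through a reduction in each cell's PI, and viability does not drop significantly. If her cells had 80% of normal PI and 80% of normal PIP2, the ratio would look fully restored. Unchanged PIP would read as 1/0.8, or 125% of control, suggesting a buildup of substrate. Neither internal standards nor close replicates remove this bias.

Question 2. What must she do before interpreting the time course?

She should run at least three independent experiments with matched seeding and harvesting. For every sample, she divides the PI signal by its internal standard signal and by nothing else. At each time point, she calculates the log of repressed over control PI within each experiment, finds the mean and its confidence interval, and converts these back to fold changes. PI is acceptable only if the interval excludes a shift that would change her conclusion. An interval reaching 0.8 fails even if it also includes one. Where PI passes, she keeps the ratio for its precision and can consider compensation if PIP2 is maintained.

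Question 3. What should she do at time points where PI fails?

She should test whether an independent measure of input can resolve a 20% change. Total protein, loading-control protein and other phospholipids are too noisy for that in the double knockdown, and her inducible system may fare no better.

Acute inhibition gives her another usable approach. She can compare vehicle with 30-minute dose series of CRT349, spanning its half-maximal concentration of roughly 30 µM, and confirm with CRT630 at up to 10 µM. She should avoid 30 µM CRT630, which raises PI. If no denominator qualifies, she should report adaptation as undetermined and run both inhibitors, verifying PI at every dose.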